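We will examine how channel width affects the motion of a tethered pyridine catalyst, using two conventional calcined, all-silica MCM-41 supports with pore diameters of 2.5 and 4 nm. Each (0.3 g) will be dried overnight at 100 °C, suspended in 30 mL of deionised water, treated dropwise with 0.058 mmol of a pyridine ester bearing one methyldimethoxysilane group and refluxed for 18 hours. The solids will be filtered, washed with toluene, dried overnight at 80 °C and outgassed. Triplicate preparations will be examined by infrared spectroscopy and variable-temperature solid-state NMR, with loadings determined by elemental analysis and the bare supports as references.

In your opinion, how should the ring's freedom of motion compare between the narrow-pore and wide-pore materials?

The comparison depends on the channels still being 2.5 and 4 nm wide after grafting, so the step I would look at hardest is the 18 hours in boiling water. Calcined, all-silica MCM-41 has amorphous walls only about 1 nm thick. It tolerates dry heat and refluxing toluene well, but hot water hydrolyses its siloxane bonds and dissolves and redeposits the silica. Substantial loss of order and mesopore volume is typical over this sort of period, and even a change of a nanometre would rival the difference you are studying.

Could the silane protect the walls? A dense hydrophobic coating can, but you are adding about 0.19 mmol per gram. Assuming roughly 1,000 square metres per gram, that is only about 0.1 molecule per square nanometre, leaving most of the surface exposed. Your checks could easily miss the damage, since degraded silica still carries organic groups and gives respectable elemental analyses and spectra. The ester might also partly hydrolyse, although that is less certain near neutral pH and should be visible in the carbonyl region.

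With intact supports, I would expect somewhat freer motion in the 4 nm pores, moderated by pyridine hydrogen bonding to silanols in both. As written, however, I expect both supports to be substantially degraded, possibly to different extents. The rings will probably show broad, overlapping ranges of mobility, and any difference could not be assigned to the nominal pore width. I would instead graft in dry toluene under reflux, after drying the silica under vacuum. Confirm the structure by low-angle X-ray diffraction and nitrogen sorption before and after grafting, and compare mobility at similar surface coverage and hydration.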